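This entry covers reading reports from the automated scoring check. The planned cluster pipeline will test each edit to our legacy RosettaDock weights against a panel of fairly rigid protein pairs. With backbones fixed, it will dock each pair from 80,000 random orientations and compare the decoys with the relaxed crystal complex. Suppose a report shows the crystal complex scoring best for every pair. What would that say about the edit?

Most people would approve the edit straight away. However, the native starts inside its funnel, while random starts can leave deeper wrong funnels almost unsampled. Faulty weights could produce the same report.

1. Search again with the entire ReplicaDock protocol, which often reveals such funnels at similar cost. Leave its settings intact, since it differs from ordinary docking in more than replica exchange. For a cheaper search that finds slightly fewer funnels, take the top 36,000 of 54,000 ZDOCK poses.
2. Refine these poses identically to 1,000 copies of the unbound monomers superimposed on the complex, so the energies are comparable.
3. Overlay interface energy against interface RMSD to reveal populated funnels below the native.
4. Recheck those with bound backbones and equal refinement effort, because the native might have been handicapped.
5. Fail targets where a clearly deeper funnel survives. Since both searches can miss basins, pass only provisionally, when the native stays lowest with unbound backbones and independent trajectories sharing a cap setting cover the same regions. Mark the rest inconclusive.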